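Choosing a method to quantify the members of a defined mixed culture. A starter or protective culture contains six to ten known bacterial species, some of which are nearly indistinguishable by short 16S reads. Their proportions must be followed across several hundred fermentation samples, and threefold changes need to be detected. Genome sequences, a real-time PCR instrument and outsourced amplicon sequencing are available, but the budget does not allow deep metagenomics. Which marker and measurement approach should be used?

Use amplicon sequencing of a single-copy housekeeping gene, scaled by total bacterial qPCR. Start with gyrB, or pheS for lactic acid bacteria. Use the genomes to choose a 300 to 450 bp region separating every member, and mix exactly matching primers that avoid paralogues such as parE.

Aim for 20,000 to 50,000 reads per sample and three independent fermentations per condition. Bead beat the samples, and include a known cell mixture in every batch to correct bias. Confirm first that mocks with threefold differences are resolved.

Species-specific qPCR is better for members below about 0.5%, for rapid results, or if only a few species matter. It is also the fallback if no marker separates them all, although ten species across 300 samples in duplicate means 6,000 reactions.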